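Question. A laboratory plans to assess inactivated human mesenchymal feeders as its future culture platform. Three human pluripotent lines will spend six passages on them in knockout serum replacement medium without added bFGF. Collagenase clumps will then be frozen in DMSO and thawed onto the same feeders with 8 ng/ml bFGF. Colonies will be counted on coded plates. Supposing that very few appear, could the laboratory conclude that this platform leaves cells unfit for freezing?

Model answer. Biased scoring is an obvious objection, but coding the plates deals with it.

The weakness is that a new system is being judged with procedures developed for an older one. What protects cells in one environment can handicap them in another, so a poor outcome may belong to the procedure and still be charged to the system.

Two procedures are imported here: preserving clumps and supplying bFGF at the thaw. Both are standard on mouse feeders, but both are liable to lower this count. The laboratory could therefore reject a usable platform. It may conclude only that this combination of harvest and recovery performs badly.

On human mesenchymal feeders without added bFGF, cells dissociated with Accutase yield more colonies after freezing than collagenase clumps, with no ROCK inhibitor. This is probably because a well supplies far more cells than clumps, and cryoprotectant enters them more evenly, although the limited evidence doesn't separate enzyme from aggregate size. Added bFGF also depresses single-cell recovery, increasingly with dose.

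A fair assessment would freeze matched wells as clumps and as strained single cells, using 1 ml of Accutase per well of a six-well plate for about nine minutes at 37°C. Each vial should be thawed into triplicate wells without bFGF. At about day 12, the mean count of undifferentiated, alkaline phosphatase-positive colonies should be divided by the fraction of a harvested well seeded, and the platform judged on the better yield.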